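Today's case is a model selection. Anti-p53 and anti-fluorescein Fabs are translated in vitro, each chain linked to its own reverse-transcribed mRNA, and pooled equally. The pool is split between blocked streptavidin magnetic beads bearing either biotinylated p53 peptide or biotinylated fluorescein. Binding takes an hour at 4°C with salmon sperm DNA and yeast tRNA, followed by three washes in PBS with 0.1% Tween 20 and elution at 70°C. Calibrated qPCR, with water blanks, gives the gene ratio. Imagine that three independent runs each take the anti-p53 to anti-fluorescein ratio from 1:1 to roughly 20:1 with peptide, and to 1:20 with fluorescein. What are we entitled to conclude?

Your two arms share the pool, beads, blocking, competitors and washes, so the question is whether anything besides antigen recognition could reverse the ratio between them.

One Fab, or its attached nucleic acid, might stick better to streptavidin or the bead surface. That would favour the same gene in both arms, however. To explain your result, the preference would have to be twentyfold and then reverse on the same beads. The ligands do change the surface, and a charged peptide could attract nucleic acid, but both constructs carry similar nucleic acid and you have competitor DNA and tRNA present. Nonspecific preferences that large, each happening to match the known antigen, are very unlikely.

Unequal translation, elution or qPCR efficiency could also favour one construct. A constant bias of this kind multiplies both ratios by the same factor, so it cancels when you divide one by the other. That leaves a roughly 400-fold swing, and the symmetry around the input suggests little net bias anyway.

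You can conclude that both displayed Fabs recognize their own antigens and carry their genes through selection, giving about twentyfold enrichment over the competitor in one round, or a rise from 50% to about 95% of the pair. Ligand-free beads would measure background, but you don't need them for that conclusion. The ratios do not establish affinity, absolute recovery, or how well a rare binder would be retrieved from a diverse library.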